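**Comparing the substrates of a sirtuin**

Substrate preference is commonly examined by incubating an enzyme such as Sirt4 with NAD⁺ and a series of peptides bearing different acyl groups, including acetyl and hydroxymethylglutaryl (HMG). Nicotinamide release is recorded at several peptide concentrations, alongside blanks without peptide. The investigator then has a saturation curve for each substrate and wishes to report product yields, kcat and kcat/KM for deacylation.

These curves describe NAD⁺ cleavage and must be calibrated before they can describe deacylation. Nicotinamide departs before the acyl group is removed, and HMG peptide stimulates Sirt4 to hydrolyze NAD⁺ without completing the reaction. Only about 40% of the signal then represents product, so a 1:1 conversion is about 2.5 times too high. The blank cannot correct a reaction that the peptide itself induces. Acetyl peptide gives close to 1:1, but this validates no other acyl group, however good a substrate it is.

Proceed as follows for each enzyme and substrate pair.

1. Measure nicotinamide release and peptide conversion under identical conditions over the same interval.
2. Quench starting and final aliquots with an equal volume of 0.5% trifluoroacetic acid.
3. Quantify acylated and deacylated peptide against standards by reverse-phase HPLC or LC-MS, correcting for dilution.
4. Calculate the coupling fraction, f = deacylated peptide formed / blank-corrected nicotinamide released.
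5. Confirm that substrate loss equals product gain and that the acetyl control gives f near 1. If that control is also low, examine calibration and peptide recovery first.
6. Check that f is stable across times and substrate concentrations.
7. Convert subsequent readings using product = f × nicotinamide. Subtract product from the starting peptide to obtain the remaining substrate.
8. Multiply kcat and kcat/KM by f, and only then rank the substrates. Before comparing with published constants, establish whether they were corrected.

Where calibration is impossible, f ≈ 0.4 may be used provisionally for Sirt4 with an HMG peptide, so that 100 µM nicotinamide suggests 40 µM product. The evidence for this value is limited, and it may vary with sequence and conditions. Do not extend it to other sirtuins, other acyl groups or whole proteins without testing. Assays that report the deacylated product directly require no such adjustment.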